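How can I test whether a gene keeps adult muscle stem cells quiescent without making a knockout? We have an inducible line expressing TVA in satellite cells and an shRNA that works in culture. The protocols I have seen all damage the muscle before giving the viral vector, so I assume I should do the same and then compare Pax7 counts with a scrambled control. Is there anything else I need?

Skip the damage and use the tail vein. Injury rapidly activates satellite cells, so even your controls would lose quiescence. People do it because RCAS prefers dividing cells, but that preference is not absolute, and repeated intravenous dosing can transduce a scorable number in resting muscle.

1. Induce TVA with tamoxifen and wait three days.
2. Inject concentrated RCASBP(A), carrying mCherry and your shRNA or its scrambled control, on three successive days.
3. Check that fibers are unlabeled in some animals at 72 hours, so that later labeling points to fusion.
4. Collect and immediately fix muscle three weeks after the final injection. Image mCherry and laminin alongside Pax7 or MyoD.

Among labeled single cells, expect controls to be more than 95% Pax7+ and less than 5% MyoD+. Look for increased MyoD and a higher count of labeled fibers divided by labeled single cells. Total Pax7 counts can stay flat despite activation.

Evidence is sparse and labs have had mixed outcomes, so pilot your labeling efficiency, with TVA-negative controls and EdU during dosing. You may be reaching a subpopulation, and gene loss across the whole pool still requires a conditional knockout.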